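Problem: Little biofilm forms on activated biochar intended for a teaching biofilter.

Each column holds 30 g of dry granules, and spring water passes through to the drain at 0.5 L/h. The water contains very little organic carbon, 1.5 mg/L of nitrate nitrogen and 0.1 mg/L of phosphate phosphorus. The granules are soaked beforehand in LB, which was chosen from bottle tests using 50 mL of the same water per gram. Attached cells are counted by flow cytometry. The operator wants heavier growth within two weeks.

Likely cause: The preload was chosen under conditions that the column does not share. A bottle holds one small portion of nitrogen and phosphorus, so LB wins by bringing its own. Flow keeps replacing those minerals, and strongly adsorbed sucrose can then support several times more biofilm than LB.

Remedy:

1. Calculate each element's supply per gram as concentration × flow × time ÷ dry mass. Eight days delivers 96 L, or 3.2 L/g, carrying 4.8 mg of nitrogen and 0.32 mg of phosphorus per gram. The bottles offered only one sixty-fourth as much.

2. Compare this with demand. At a molar C:N:P ratio of 100:10:1, 10 mg of substrate carbon needs about 1.2 mg of nitrogen and 0.26 mg of phosphorus, probably less because consumption is incomplete. This column meets both needs, so switch to sucrose. If supply ever falls far short, raise the flow.

3. Shake each dry gram in 50 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature. Do not substitute acetate, which adsorbs poorly, or glucose, which washes off readily.

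4. Calculate uptake as the fall in dissolved organic carbon concentration × volume ÷ dry mass, aiming for about 10 mg/g. Biochars vary, so this check matters.

5. Rinse briefly, pack the column and run the spring water once-through. It supplies the bacteria as well as the minerals.

6. Sample at about day eight, the approximate peak. Sonicate the granules and count cells per dry gram against an unloaded column. Treat all samples identically, because one sonication may release less than half of the cells.

The evidence comes from activated carbon in a single groundwater, so confirm the choice with small flowing sucrose and LB columns of your biochar. Expect a low-diversity film whose advantage fades by about two months.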